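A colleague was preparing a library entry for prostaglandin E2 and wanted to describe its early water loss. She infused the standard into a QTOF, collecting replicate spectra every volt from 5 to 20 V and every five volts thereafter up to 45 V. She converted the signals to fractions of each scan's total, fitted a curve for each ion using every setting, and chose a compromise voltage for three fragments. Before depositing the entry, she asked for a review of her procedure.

The design is appropriate, including its close spacing at the bottom of the range.

That spacing would deserve an objection on a Q Exactive HF. On that instrument, lipid mediators often give nearly the same spectrum from normalized collision energy 10 to about 18, possibly because the applied energy has a floor. Closely packed low settings then act as replicates and can distort a fit. Her measurements were made on a QTOF with directly specified collision voltages, so that boundary does not carry over. She has no reason to remove the low points, which are the ones most likely to describe an easy water loss.

The entry can be completed by the ordinary procedure.

1. Extract the precursor and fragments with a tolerance suited to the QTOF's mass accuracy, and keep the normalization to summed scan intensity.

2. Fit each ion across the full 5 to 45 V range. One suitable candidate is I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), with E in volts. Here s adjusts height, δ slides the curve, and μ and σ determine location and breadth. Her twenty-one settings comfortably exceed the four unknowns.

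3. Use bounded Levenberg-Marquardt least squares over a grid of initial values, holding σ and E+δ above zero. Select the result with the lowest Akaike information criterion.

4. Examine residuals as a function of voltage, especially at the two extremes. Judge their size against her own replicate variation.

5. Describe the water loss within the measured range, and confirm that the compromise voltage lies at the maximum of the three fragment curves multiplied together.

Provided the residuals show no systematic pattern, she can deposit the entry with all settings included. It should identify the instrument and state that the energy axis is in volts.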